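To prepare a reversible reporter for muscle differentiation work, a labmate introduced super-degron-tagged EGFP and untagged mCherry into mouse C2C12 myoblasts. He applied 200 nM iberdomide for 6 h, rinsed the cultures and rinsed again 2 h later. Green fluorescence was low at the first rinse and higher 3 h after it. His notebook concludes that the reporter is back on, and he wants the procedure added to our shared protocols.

Generous dosing followed by careful rinsing seems sensible for mouse cells, but it can produce a recovery that does not last. At 100 nM and above, expect the 3 h rise to give way to a fall by 6 h, with or without that second rinse. His measurements end too soon to show this.

The remedy is less iberdomide. Wild-type mouse cereblon supports nearly the same depletion speed at 10 nM, after which about 70% of the signal is back within 3 h and is still there a day later. Those figures come from other mouse cell types and need checking in myoblasts.

He should repeat the 6 h exposure at 1, 3, 10 and 30 nM, with equally rinsed vehicle controls and wells kept in drug. He should read background-corrected EGFP/mCherry, normalized to vehicle, before dosing and 0, 3, 6 and 24 h after rinsing. Our protocol should specify the smallest dose giving enough depletion with no appreciable decline after 3 h.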